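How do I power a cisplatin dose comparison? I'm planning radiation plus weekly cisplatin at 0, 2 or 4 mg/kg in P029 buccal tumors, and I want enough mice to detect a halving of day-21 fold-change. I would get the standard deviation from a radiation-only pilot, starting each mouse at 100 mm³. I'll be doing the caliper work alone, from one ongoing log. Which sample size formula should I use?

First find out whether your starting reading can distinguish a tumor from an empty cheek, because every ratio in the calculation depends on it. With irradiated P029 buccal tumors and a lone measurer who sees the log, 100 mm³ frequently amounts to virtually no tumor on CT. Calipers also tend to read high below about 200 mm³ and low above it, picking up around 60% of a CT change. Your pilot could misstate both the effect and its spread. Nobody can yet say that your lab will see the same, so do this:

1. Shuffle vehicle-injected animals in with animals at starting size. Get a labmate with no knowledge of injections or logged values to measure all cheeks twice, with a fresh shuffle between passes. Nothing palpable counts as zero.
2. If the two sets stay apart on both passes, you may enroll on blinded readings. Check them against scans before forming ratios.
3. If the sets overlap, try scans for randomization and baselines. Cone-beam CT with automated left-right head comparison is repeatable, though it needs anesthesia, unilateral tumors, probably some code changes and a look for failed segmentations. Don't budget for fewer mice on that account, since improved effect estimates remain to be shown.
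4. If they overlap and you lack a scanner, try randomizing on a fixed post-implantation day and using absolute day-21 volume. This fallback hasn't been validated, big tumors still read small, and shape changes could mislead you.
5. Run the pilot with your chosen endpoint and calculate the standard deviation, s, of its natural logarithm. Near-zero baselines make ratios unstable, so favor absolute volume if you find those, and specify beforehand how zeros will be handled.
6. For 80% power at two-sided 5% significance, use approximately n = 16s²/d² per arm, with d = 0.693 for a halving. Increase this for multiple comparisons and losses.

Settle the endpoint first, and order mice using that endpoint's variance.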